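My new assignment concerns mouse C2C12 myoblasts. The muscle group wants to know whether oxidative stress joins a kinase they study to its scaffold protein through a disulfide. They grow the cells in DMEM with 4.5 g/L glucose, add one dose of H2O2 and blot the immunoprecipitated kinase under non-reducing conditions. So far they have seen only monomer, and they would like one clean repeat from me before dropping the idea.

The 4.5 g/L on the medium label is what stops me. Cells fed that much glucose can give a negative peroxide blot for a protein that is quite capable of forming disulfides. The likely, though untested, reason is that glucose-derived NADPH lets thioredoxin and glutathione keep undoing the links. An exact repeat would share that weakness, and I cannot count on a last-minute change to PBS to remove it.

I will therefore split the myoblasts between their current medium and 1 g/L DMEM, keeping each set in its own medium through both growth and treatment. Nobody has established how long adaptation takes, so I will try one night and three days. Each set gets untreated, peroxide and diamide dishes, with the untreated ones showing whether glucose limitation itself oxidizes the kinase. I will harvest early, block thiols before lysis and look for upper bands that disappear on reduction.

I am extrapolating from sparse p53 evidence in a human line, and FOXO factors form such links readily in high glucose. My paired cultures will tell me which way this kinase behaves.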